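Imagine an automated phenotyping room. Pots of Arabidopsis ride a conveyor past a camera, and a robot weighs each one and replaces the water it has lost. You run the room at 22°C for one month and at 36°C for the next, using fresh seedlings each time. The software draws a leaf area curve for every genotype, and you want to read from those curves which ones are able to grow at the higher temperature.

Suppose a curve goes flat. Have you found that genotype's heat limit? You cannot say until you know the humidity. The robot replenishes the soil, but water still has to reach the leaves. If the room stays at 60% relative humidity, your temperature change roughly doubles the drying power of the air. Counting on transpiration to cool the plant assumes that its small roots can meet that demand.

So, for weeks of growth above about 32°C, hold humidity at 80% or higher. Send a logger around the conveyor at rosette height, humidify until the whole route qualifies, and check the temperature again. Run the cool month at 55 to 60% to make the demand comparable. Arabidopsis can then produce leaves for about a month at 36°C, although it will be sterile.

I should tell you that the water explanation is an inference, and that the number comes from one lab's practice. Test it by growing a failing genotype at two humidities and one temperature. Whenever you quote a heat limit, quote the humidity too.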